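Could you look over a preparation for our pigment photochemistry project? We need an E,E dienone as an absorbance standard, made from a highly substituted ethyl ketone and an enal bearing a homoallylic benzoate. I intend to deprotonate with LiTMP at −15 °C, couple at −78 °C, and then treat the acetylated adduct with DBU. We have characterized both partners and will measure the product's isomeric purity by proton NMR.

Change the deprotonation temperature first. Although DBU might seem certain to deliver the more stable alkene, an enolate formed above −30 °C can leave substantial Z in your standard. Budget for about 3:1 E/Z under your conditions. That is only an extrapolation from saturated aldehydes, although the cold procedure does work with enals.

Treat the ketone, about 0.05 M in THF, with LiTMP (2 equivalents) for half an hour at −78 °C. Let the solution rise no higher than −50 °C, hold for 20 minutes, and chill to −78 °C again before introducing the enal (1.5 equivalents). Quench with bicarbonate after 2 hours. Acetylate the combined, purified adducts, then use DBU (35 equivalents) overnight at room temperature.

Also replace that benzoate with a TBS ether beforehand, because DBU can eliminate it to give a triene.

Integrate the β-vinyl signals before purifying the dienone. The E resonance should lie near δ 7.0, normally downfield of Z, and you should confirm the geometry by NOE. To learn how sensitive your own ketone is, run both temperatures on a few milligrams through elimination.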